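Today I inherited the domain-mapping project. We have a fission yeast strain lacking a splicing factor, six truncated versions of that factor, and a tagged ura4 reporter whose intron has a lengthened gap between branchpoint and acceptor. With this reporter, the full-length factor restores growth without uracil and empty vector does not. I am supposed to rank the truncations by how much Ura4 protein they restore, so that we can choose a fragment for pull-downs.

The natural move is to blot all six with the existing reporter, but I could end up ranking background. That reporter was picked because the deletion cannot grow on it. Even fully rescued cells may make just enough enzyme to live and too little to see, leaving no room to resolve partial rescue.

So I need to establish my measuring range first. I will put gaps of 12, 16, 21 and 30 nucleotides, with no new acceptor sites, into the full-length and empty-vector strains. Then I will plate and blot them beside the current reporter. The shortest gap should show whether detection works.

For the ranking, I want the construct with a solid band under full rescue and a much fainter one with vector. That will probably be a middle gap on which both strains grow, although the current reporter can stay if it passes.

Using loading-corrected signals, I will calculate rescue as (truncation − vector)/(full-length − vector) across independent transformants. The original reporter will still tell me which fragments restore growth, but I will choose the pull-down fragment from the calibrated blots.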